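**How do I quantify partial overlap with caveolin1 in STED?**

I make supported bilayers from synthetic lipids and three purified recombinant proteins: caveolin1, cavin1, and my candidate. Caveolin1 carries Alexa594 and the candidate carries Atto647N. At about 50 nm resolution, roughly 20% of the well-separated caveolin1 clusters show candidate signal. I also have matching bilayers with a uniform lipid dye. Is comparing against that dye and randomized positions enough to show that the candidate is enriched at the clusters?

**Best answer**

Yes, that is the right test here. In cell membranes, I would hesitate over 20%, because caveolae often touch clathrin-coated structures and a protein on the neighboring coat can pass both controls. There you would need a clathrin channel in the same sample. You built your membranes from defined ingredients that include no clathrin, so that explanation is ruled out and two colors will do.

Start by checking channel alignment with multicolor beads and bleed-through with singly labeled bilayers. Then mask out holes, unfused vesicles, and other obvious defects, and choose a background threshold that you will apply consistently.

Next, locate the clusters using only the caveolin1 channel. For each one, ask whether candidate signal exceeds background within about 75 nm of the center. Occupancy is the number of positive clusters divided by the number examined.

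For the chance level, scatter the candidate spots at random within the same mask many times, recomputing occupancy each time. Analyze the lipid dye at the clusters as well, comparing its intensity there with that of the surrounding bilayer. This tells you whether extra membrane could account for the candidate's enrichment.

Now center and average around 100 clusters and plot intensity against radius for both proteins. View the positive clusters separately too, because a signal present in only a fifth of them will look faint in the overall mean. Repeat the analysis on independently prepared bilayers.

If the candidate tracks the clusters and reproducibly exceeds both controls, you can report enrichment at a subset of reconstituted caveolin1 clusters. The images do not establish that those clusters are curved, and whether the protein visits caveolae in cells is a separate experiment.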